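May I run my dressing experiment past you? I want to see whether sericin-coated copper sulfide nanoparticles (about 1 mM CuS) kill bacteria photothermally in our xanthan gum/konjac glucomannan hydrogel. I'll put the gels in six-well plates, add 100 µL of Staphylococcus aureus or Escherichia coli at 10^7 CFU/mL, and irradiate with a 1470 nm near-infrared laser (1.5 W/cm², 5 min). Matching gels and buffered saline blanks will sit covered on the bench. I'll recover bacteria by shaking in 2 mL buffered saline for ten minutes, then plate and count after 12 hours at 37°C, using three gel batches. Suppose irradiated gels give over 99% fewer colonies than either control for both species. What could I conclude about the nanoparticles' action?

The ingredient I'd look at first is the water. Your 1470 nm laser sits on a strong water absorption band, with an absorption coefficient of roughly 30 per centimetre, so a millimetre of water absorbs about 95% of the light. Both the hydrogel and the inoculum are mostly water, and the inoculum on top absorbs light before it reaches the particles.

You are delivering 450 J/cm² over five minutes. Warming a 2 mm aqueous layer from room temperature to 60°C takes only about 30 J/cm². Even with substantial losses to evaporation, the plate and unlit gel, the illuminated region is likely to reach lethal temperatures without any CuS. Heating and drying could also change how readily the gel releases bacteria. Your bench controls experience none of this, so they cannot separate particle heating from water heating.

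Copper release or bacterial sticking to the gel could lower counts too, but the matching unirradiated gels account for those at room temperature. They cannot alone explain a further hundredfold fall, although heat could increase copper toxicity.

You could conclude that irradiating this dressing reduces recoverable bacteria by over 99%, but not that the nanoparticles were responsible. I would expect a particle-free gel under the same beam to give much the same killing. To test the particles, compare gels with and without CuS, ideally matched for sericin, both irradiated and dark, and add irradiated saline while recording temperatures and matching lids. I would also move to 808 or 1064 nm, where CuS absorbs and water absorbs far less. Extra heating and killing in the CuS gel there would support photothermal action, and a particle-free gel warmed along the same temperature curve would show whether heat alone explains it.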